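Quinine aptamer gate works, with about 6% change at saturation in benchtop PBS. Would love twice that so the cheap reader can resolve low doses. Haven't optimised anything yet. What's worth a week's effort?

I'd spend the week on buffer strength first, then temperature and aptamer density. PBS screens charge beyond about 0.7 nm, so dilution may reveal more of the aptamer's movement, though it may help less if your signal is mainly capacitive. Doubling is plausible, though not guaranteed.

For the first two days, compare 1×, 0.3× and 0.1× PBS on existing devices, checking pH and keeping any magnesium constant. Match the quinine standards to each buffer and include blank additions. Low salt can alter folding and affinity, so judge by low-dose signal relative to blank noise. While you're there, record transfer curves with and without quinine and choose the bias giving the best stable response. Moving towards threshold often raises the percentage change for free, provided your reader can resolve the smaller current.

If you can control temperature in use, also try 21, 25 and 35 °C, each against its own settled blank. Temperature can change how much an aptamer refolds on binding, so the response may grow, vanish or even reverse. Yours may not benefit, but it's a cheap check.

Use the next two days to try immobilising at roughly 0.1, 0.3 and 1 µM aptamer, with three devices each and the same backfill, since crowding can hinder folding. On Friday, test the winning combination on the cheap reader.

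If real samples must stay salty and can't be diluted, skip the buffer screen and concentrate on bias, temperature and density. Should you still fall short, subtract the baseline current and amplify the remainder before digitising, which may solve a resolution problem on its own. A shorter linker or destabilised stem is the next step, but needs another week.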